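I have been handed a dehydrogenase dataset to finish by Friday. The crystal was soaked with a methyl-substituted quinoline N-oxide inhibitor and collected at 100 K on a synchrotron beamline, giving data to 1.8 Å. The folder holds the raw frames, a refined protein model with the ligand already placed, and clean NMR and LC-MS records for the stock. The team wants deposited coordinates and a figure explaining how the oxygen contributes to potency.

Those spectra only tell me what entered the drop. This oxygen can migrate to carbon, apparently during collection, most likely giving the 2-quinolone. Evidence is too sparse to say how often, and tidy restrained geometry would hide it. Checking only for oxygen loss is insufficient, so I need to locate the atom.

I will remove the ligand and site waters, calculate a simulated-annealing omit map, and use the methyl to exclude a flipped ring. Then I will see which atom carries the oxygen. After N-oxide refinement, negative density on oxygen plus a positive peak 1.2–1.4 Å from an adjacent carbon suggests migration. Negative density alone suggests loss.

If migration looks plausible, I will refine both isomers identically with their own restraints, comparing local peaks, oxygen B-factors and hydrogen-bond partners. R-free cannot settle this. Growth from early to late frames would implicate X-rays, though no change proves nothing.

I will deposit what the density supports and name both the added and modeled compounds. An ambiguous map means keeping the N-oxide with a caveat. A migrated oxygen stays out of the potency argument.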